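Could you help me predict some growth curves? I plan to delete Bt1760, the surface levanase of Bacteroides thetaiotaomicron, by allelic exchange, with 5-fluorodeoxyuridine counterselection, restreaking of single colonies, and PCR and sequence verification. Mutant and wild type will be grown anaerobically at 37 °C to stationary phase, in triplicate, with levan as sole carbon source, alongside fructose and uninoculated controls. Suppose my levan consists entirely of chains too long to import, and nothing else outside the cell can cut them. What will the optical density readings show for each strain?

B. thetaiotaomicron uses levan in stages. Bt1760 cuts long chains at the cell surface, the Bt1762-63 transporter imports the resulting oligosaccharides, and enzymes inside the cell release fructose. With every chain too long to import and no other external enzyme to cut them, deleting Bt1760 blocks the first step. Free fructose enters independently and bypasses that block.

Could stray wild-type cells take over a mutant culture and mimic growth? They would have to survive single-colony restreaking and escape PCR verification, or be introduced afterwards. A purified, verified deletion cannot revert, and an occasional handling slip would typically give late growth in an isolated replicate. With ordinary sterile technique, this is no reason to expect a different result.

On levan, the wild type should show a lag, exponential growth and a plateau. As a rough guide, 0.5% substrate should give an OD600 of around 1 within a day or so, depending on your medium and path length. The mutant should stay near its starting density throughout, with at most a slight early rise from stored reserves or carried-over nutrients.

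On fructose, both strains should grow at similar rates to similar final densities, showing that the mutant is otherwise healthy. The uninoculated controls should remain flat, and you can subtract them to remove any haze from the levan itself.

You should therefore see three normal growth curves and one essentially flat line, which is the mutant on levan.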